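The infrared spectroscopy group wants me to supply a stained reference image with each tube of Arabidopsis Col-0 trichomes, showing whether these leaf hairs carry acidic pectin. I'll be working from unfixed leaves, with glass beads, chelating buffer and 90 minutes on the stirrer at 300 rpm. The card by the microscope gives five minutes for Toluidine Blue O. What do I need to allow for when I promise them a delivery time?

I need to allow at least an hour for staining. At five minutes, most stirred Col-0 trichomes look clear or faint despite their pectin, so my images would mislead the spectroscopists. That short time works for vortexed trichomes, whereas stirred ones are pink-purple after an hour. I can't assume that anything in between would do. For every tube I'll use the same stirring, mix 20 µL of suspension with 20 µL of dye, and leave it in darkness for 60 minutes before brightfield imaging. I'll promise delivery for the afternoon.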